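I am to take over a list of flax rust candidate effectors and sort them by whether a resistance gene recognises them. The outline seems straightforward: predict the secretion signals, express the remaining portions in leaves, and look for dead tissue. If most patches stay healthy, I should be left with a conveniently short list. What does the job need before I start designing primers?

A quick pass could label a real effector "not recognised" just because of where I started its coding sequence. Removing the signal peptide makes sense for receptors inside the cell, yet in flax and tobacco it can wipe out most or all of a response that is strong with the whole protein. Perhaps an overlong prediction takes needed residues with it, or perhaps the shorter protein accumulates badly. Having the whole protein in the set helps in both cases.

I can't simply switch everything to full length, though. In flax, an effector can stay silent until its signal peptide comes off.

So I need complete coding sequences and two forward primers per gene. I'll also scan for predictions well outside the normal 15–30 residues and give those a ladder of starts, including one from a second predictor. For 36 residues, that means dropping 20, 26 and 32. All shortened versions get an in-frame start codon, all keep their stop, and everything goes into one 35S vector. I'll design those primers now and cross off a gene only when its whole set is negative.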